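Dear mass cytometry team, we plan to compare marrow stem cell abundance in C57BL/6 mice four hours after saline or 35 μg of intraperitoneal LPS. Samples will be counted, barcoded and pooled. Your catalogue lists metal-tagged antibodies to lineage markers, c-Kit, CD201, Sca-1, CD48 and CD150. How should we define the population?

Thanks for asking early. Your definition will be applied to challenged cells, and any that lose a required signal will be filed as something else. Cultures infected with a fluorescent virus show this when dying cells go dark and are scored as uninfected.

Your signal at risk is CD201. A gate or cluster built on it would probably suggest depletion where none exists.

By fluorescence cytometry, CD201 drops markedly under your conditions while conventional stem cell numbers stay steady. We expect that on our instrument too, but would check by running split pilot samples on both. Define stem cells as live lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets, and convert frequencies using each bone's total cell count. Leave CD201 out of any clustering, and report it separately within that population.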